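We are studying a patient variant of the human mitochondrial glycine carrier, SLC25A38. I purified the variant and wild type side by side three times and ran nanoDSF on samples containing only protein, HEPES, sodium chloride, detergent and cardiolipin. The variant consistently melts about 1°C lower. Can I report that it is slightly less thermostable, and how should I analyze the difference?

You can compare them directly. A one-degree difference is suspect when it comes from adding millimolar glycine or alanine, which can stabilize carriers regardless of substrate. Your samples contain neither, so there is no additive effect to check on unrelated carriers.

For each pair of purifications, calculate Tm(variant) − Tm(wild type). Report the mean difference and its confidence interval, counting purifications as the replicates. If the interval excludes zero, describe the variant as modestly less thermostable in this detergent. Whether it transports glycine less well is a separate question for an uptake assay.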